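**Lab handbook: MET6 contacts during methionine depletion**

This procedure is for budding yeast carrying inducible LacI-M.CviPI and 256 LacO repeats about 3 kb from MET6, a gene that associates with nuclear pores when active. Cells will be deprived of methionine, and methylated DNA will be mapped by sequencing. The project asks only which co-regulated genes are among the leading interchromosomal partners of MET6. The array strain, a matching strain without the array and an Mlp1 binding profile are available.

Use the existing strain. Array placement becomes a problem when the goal is a broad survey, because a yeast viewpoint within about 3 kb of a pore attachment detects several-fold to over tenfold fewer distant contacts than one about 6–9 kb away. This project asks only for the leading partners. The array near MET6 can detect those, including active co-regulated genes, without the many general pore neighbours that an offset array brings in.

1. Record the array's coordinate and its distance to the nearest Mlp1 peak on each side. Anyone comparing your counts with another locus will need this information.
2. Grow the array and no-array strains in parallel and deplete both of methionine. The question concerns contacts made while the methionine genes are active, and the control should share that state.
3. Induce both cultures with 2 nM β-estradiol for two hours under depletion. This supplies the fusion protein, which binds the repeats and marks accessible DNA that comes near them.
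4. Prepare both samples alike and sequence them to matched depth. The control shows how much methylation occurs without recruitment to an array.
5. Call contacts against the control, keeping local and distant contacts separate. Expect a healthy local signal and a modest distant list. That combination is normal near an attachment and is no reason to rebuild the strain.
6. Rank the interchromosomal contacts by statistical significance. The most significant partners are the ones that a close viewpoint can still detect.
7. Check which of the leading regions contain genes induced by methionine depletion. Partners of a close viewpoint also tend to be pore-associated, so appearing on the list does not by itself show co-regulation.

Report the co-regulated genes from step 7 as the leading partners detected beside MET6, and keep this strain for the replicates.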